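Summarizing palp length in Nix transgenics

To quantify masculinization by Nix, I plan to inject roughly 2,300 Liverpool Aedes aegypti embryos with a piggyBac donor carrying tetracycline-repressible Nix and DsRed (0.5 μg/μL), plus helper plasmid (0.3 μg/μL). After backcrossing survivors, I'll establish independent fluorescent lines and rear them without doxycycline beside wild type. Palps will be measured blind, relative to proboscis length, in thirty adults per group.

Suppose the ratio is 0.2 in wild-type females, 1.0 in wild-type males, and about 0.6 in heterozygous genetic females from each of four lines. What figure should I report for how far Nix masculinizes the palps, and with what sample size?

Masculinization is best expressed as the fraction of the normal female-to-male difference that the transgenic females cover. That difference is 1.0 − 0.2 = 0.8, and your females have moved 0.6 − 0.2 = 0.4, which is half of it. Dividing 0.6 by the male value to get 60% would credit Nix with the palp length that females already have.

Before assigning the shift to Nix, it is natural to ask whether piggyBac disrupted a gene involved in sexual development. With a single line, that would be hard to exclude. However, piggyBac inserts at TTAA sites throughout a genome of over a billion bases, and four independent insertions would each have to hit such a gene, act in a single copy and produce the same change. That is too unlikely to affect your conclusion.

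The sample size follows from what was independently repeated. Adults within a line share one insertion, so measuring thirty makes that line's mean precise, but the replicate for the construct's effect is the line. Calculate (line mean − 0.2)/0.8 for each, plot the four values, and take the standard deviation or confidence interval across them.

**Report about 50% masculinization of relative palp length in heterozygous genetic females, with n = 4 independent lines and 30 adults measured per line and per wild-type group.**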